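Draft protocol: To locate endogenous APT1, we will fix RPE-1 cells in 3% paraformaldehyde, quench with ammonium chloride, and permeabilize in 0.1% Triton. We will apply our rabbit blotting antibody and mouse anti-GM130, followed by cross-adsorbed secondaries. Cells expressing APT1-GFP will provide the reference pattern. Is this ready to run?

Comments: Cross-reaction between the stains is unlikely, given the separate hosts and cross-adsorbed secondaries.

The draft does assume that entering a fixed cell gives an antibody access to its target. A site can remain covered after the membranes are opened, as on nuclear HIV capsids, where a coat of host protein makes staining misleadingly weak. APT1 probably has a concealed epitope too. Your overexpressing reference could shine while the native protein goes unseen, leaving you to trust a Golgi and plasma membrane pattern that the fluorescent tag appears to cause.

Denaturing retrieval can show endogenous APT1 to be mainly mitochondrial. Not every lab finds this, so make the first run a test:

1. Fix and quench normal and APT1-depleted cells, keeping some of each for Triton.
2. Give the rest 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes, submerged.
3. Cool, wash at least three times, block overnight and stain, adding coverslips co-stained for mitochondrial TOM20.
4. Adopt the treatment whose signal is lost on depletion, whether or not it resembles the fusion.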